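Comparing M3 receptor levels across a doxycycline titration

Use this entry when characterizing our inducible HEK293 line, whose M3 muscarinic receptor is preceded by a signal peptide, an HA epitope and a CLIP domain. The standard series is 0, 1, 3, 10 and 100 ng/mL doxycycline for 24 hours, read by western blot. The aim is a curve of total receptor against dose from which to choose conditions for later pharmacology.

1. Select the anti-SNAP antiserum that cross-reacts with CLIP. This choice matters most. Anti-HA can give a persuasive, dose-dependent band while missing the predominant mature, N-glycosylated receptor, even on denaturing gels. If the immature share changes with dose, the curve's shape will be wrong too.

2. Plate the series, including its uninduced well, plus parental cells and an extra induced well containing about 6 µM tunicamycin for all 24 hours. These reveal leaky expression, nonspecific bands and the position of receptor lacking N-glycans.

3. Extract with 1% Triton X-100, 0.5% deoxycholate and protease inhibitors, then clear. Heat in reducing sample buffer at 60–65 °C and separate on 4–12% Bis-Tris. Avoid boiling, which can aggregate receptors.

4. Identify the forms on the anti-SNAP/CLIP membrane, where both are visible. Expect mature receptor at roughly 110 kDa, replaced by a faster band under tunicamycin. Neither should appear in parental cells.

5. If a SNAP fusion is co-expressed, run each construct alone, because the antiserum detects both and bands may overlap. SNAP-tagged M2 migrates near 80 kDa.

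6. Subtract background and plot (mature + immature) / loading signal against dose, so that both pools count. Plot mature / (mature + immature) separately to expose changes in processing.

7. Confirm the trend without antibodies. Use near-saturating radioligand on membranes for binding-competent receptor, or cell-impermeant CLIP substrate for surface receptor. Strong surface labeling with only an immature band points to an undetected mature form.

8. Before substituting any anti-HA, require it to reproduce the anti-SNAP/CLIP pattern on the same lysates. The warning rests on qualitative evidence from one construct and reagent, so other clones may work. If yours fails, do not rescale its signal or count on deglycosylation. No correction factor exists, and glycans have not been shown to mask the epitope directly.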